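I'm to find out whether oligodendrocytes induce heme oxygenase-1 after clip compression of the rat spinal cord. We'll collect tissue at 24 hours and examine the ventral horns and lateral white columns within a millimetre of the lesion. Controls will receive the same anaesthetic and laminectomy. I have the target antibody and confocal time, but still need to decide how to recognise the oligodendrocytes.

Surgery alone might induce a stress protein, but the matched controls cover that. What bothers me more is my impulse to pick one familiar marker, CC1, and trust it in an unfamiliar tissue state. A label is called specific because nothing else lit up wherever people happened to look. Elsewhere it may include other cells, along with whatever they express. I remember that Ucp1-CreERT2, a mouse tool for deleting genes in brown fat, also acts in a few choroid plexus cells in the brain, which routine organ sampling skips.

My unexpected cells could be ventral horn neurons. If they gained both CC1 staining and heme oxygenase-1, I'd report induction in oligodendrocytes that hadn't changed.

After mouse contusion, grey matter neurons near the lesion can become CC1-positive by this very time, while the marker holds up in sham grey matter and injured white matter. For compressed rat cord I can only suspect the same, so I'll test it by comparing CC1 and NeuN overlap between injured and control animals. Damaged neurons may lose NeuN, so a negative won't prove that a cell is glial. I'll require nuclear SOX10 with CC1 in the horns, keep the white columns separate, and calculate target positivity per rat for confirmed oligodendrocytes and for neurons. I'll claim grey matter oligodendrocyte induction only if it survives that definition.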